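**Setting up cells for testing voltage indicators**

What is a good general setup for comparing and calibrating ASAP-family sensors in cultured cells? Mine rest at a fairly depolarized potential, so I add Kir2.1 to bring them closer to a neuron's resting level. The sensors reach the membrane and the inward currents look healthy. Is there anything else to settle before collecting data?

**Best answer**

Reconsider the channel. Despite normal localization and currents, Kir2.1 can halve an ASAP-type response and move the midpoint positive. Conduction is unnecessary, so series-resistance compensation won't cure it. The effect varies with expression and sensor mutations, which defeats normalization to a reference sensor.

Try Kir2.2 instead, choosing the DNA amount by measuring resting potential. To qualify it, clamp several sensors with and without it between −120 and +80 mV. Normalize to −120 mV and fit each cell's amplitude A, midpoint Vh and slope factor k using F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). Be wary of nearly flat curves. Calculate loss = 1 − ΔF(with channel)/ΔF(alone), where ΔF = F(−120) − F(+80). You want little loss, little shift, preserved rankings and no decline in ΔF with increasing current density.

If you need Kir2.1, try the sensor mutation A79W, recheck its curve and kinetics, and calibrate at matching channel expression.

The evidence concerns overexpression. Interference at native levels is unmeasured, so calibrate in your eventual target cells too.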